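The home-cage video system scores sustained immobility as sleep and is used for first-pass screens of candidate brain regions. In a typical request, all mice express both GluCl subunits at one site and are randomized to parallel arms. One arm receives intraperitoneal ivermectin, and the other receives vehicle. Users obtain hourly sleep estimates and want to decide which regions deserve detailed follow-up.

Randomization cannot separate silencing from drug action when only one arm gets the drug. At 10 mg/kg, ivermectin itself can increase waking and decrease NREM and REM sleep, so every region could look like a hit.

1. Add vehicle and ivermectin arms of β-only mice, because they share the surgery but lack functional channels.
2. Check doses in these controls by EEG/EMG, since immobility cannot distinguish sleep stages. Record one baseline day and at least two treated days, requiring confidence intervals that exclude meaningful shifts.
3. Begin with 5 mg/kg and confirm day-two silencing by electrophysiology, because the margin appears small and 2.5 mg/kg may achieve nothing. These values are provisional and need checking for each preparation.
4. Inject at one circadian time and film for four days, separating each light and dark phase to catch late or nocturnal effects.
5. Subtract the ivermectin-versus-vehicle difference in β-only mice from that in two-subunit mice. Advance regions on the group × treatment interaction, because it removes the shared drug effect.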